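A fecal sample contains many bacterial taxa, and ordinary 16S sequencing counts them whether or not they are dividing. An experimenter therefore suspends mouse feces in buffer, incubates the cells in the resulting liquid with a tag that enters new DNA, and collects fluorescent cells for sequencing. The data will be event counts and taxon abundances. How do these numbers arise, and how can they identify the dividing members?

A cell becomes positive only if it copies DNA during incubation and incorporates enough of the tag, EdU, to be detected. The observed positive proportion is therefore approximately p = b + Σ(a × r × d), summed over taxa. Here b is background, a is relative abundance, r is the proportion replicating in the tube, and d is the probability of detecting a replicating cell.

The medium governs r. Tenfold-diluted fecal supernatant leaves p essentially at b, probably because it cannot sustain replication. Replacing half with BHI broth brings labeling close to that in pure broth. This ratio is empirical and comes from one laboratory's healthy mice. For other material, test 0, 25, 50, 75 and 100% broth, and keep the lowest that approaches pure broth.

These requirements give the procedure, which is anaerobic until fixation.

1. Suspend fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. Clear debris at 700 × g for one minute, then collect cells at 6,000 × g for three minutes.
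3. Combine the saved supernatant 1:1 with autoclaved, reduced BHI containing hemin.
4. Wash and resuspend cells in reduced PBS, and dilute them 1:10 into that medium.
5. Supply 20 µM EdU for three hours at 37°C, alongside no-EdU and pure-broth controls.
6. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green.

The clicked no-EdU control estimates b, giving the labeled fraction f = p − b. Collecting N cells at event rate v and recovery q takes N/(fvq), which grows without limit as f approaches zero.

Incubation and handling alter a. Thus, sequence the starting material, incubated community, positives and sheath fluid, and calculate enrichment relative to the incubated community.

Because r belongs to the medium, the outcome is replication potential, weighted toward abundant, fast growers. Because d can approach zero, absence means little until that taxon is shown to label.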